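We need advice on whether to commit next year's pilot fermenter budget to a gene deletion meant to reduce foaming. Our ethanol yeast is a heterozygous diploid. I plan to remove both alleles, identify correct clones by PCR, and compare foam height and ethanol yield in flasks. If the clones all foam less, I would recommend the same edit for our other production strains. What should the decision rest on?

It should rest on clones whose background still matches the parent. Deletion PCR misses loss of heterozygosity (LOH), which can cover most of the chromosome in every null recovered. That happens at *KSR1* in SC5314-derived *Candida albicans* and warrants a check here, since reduced foam caused by LOH might not transfer with your edit.

Start by genotyping parental heterozygous markers around the gene and down both arms in the parent, all nulls and unscreened controls edited the same way.

Then sequence your candidates and their immediate parent. Find runs where alternate reads / total reads moves from around 0.5 to 0 or 1, including short ones beside the deletion. Distinguish copy-neutral LOH from chromosome loss using 2 × mean window depth / median nuclear depth in 500-base windows.

If all nulls are affected, try another method or more clones when controls also show LOH. Otherwise, try a conditional shut-off in a verified heterozygous strain, since the parent may need the gene.

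Commit the budget only when nulls with preserved heterozygosity and no other suspect changes show the benefit.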